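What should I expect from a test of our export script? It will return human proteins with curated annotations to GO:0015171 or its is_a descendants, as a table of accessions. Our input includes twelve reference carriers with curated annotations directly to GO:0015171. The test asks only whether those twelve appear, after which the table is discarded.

Any query that descends a hierarchy inherits its filing errors, which add members that don't belong. Yours may well do so. A faulty is_a link in the 2025-03-16 Gene Ontology release counts glutamate-gated ion channels (GO:0004970) as amino acid transporters, and anyone building a transporter class needs to prune that branch.

To change a result, though, the extra proteins have to count towards it. You are scoring only twelve proteins that match the root directly, and additional rows can't remove them. Run the test unchanged and expect all twelve. If one is missing, look at the script or its handling of accessions.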